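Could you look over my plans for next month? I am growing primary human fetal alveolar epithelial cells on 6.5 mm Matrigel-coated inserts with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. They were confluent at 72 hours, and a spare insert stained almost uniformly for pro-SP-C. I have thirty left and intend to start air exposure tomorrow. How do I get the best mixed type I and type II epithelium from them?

Please postpone the air exposure, because it would cost you type II cells. Your staining does not show that they are already there: almost every immature cell in this system expresses pro-SP-C, along with type I proteins. The HTII-280+ population builds after the sheet closes and does best beneath medium.

1. Feed both compartments with your present medium every two to three days until day 14.
2. Stain a spare now and submerged spares on days 7, 14, and 21. Divide HTII-280+ cells by total nuclei and multiply by 100, recording density as well. Expect something near a tenth of the cells at the plateau.
3. Aspirate the apical medium on day 14, and use the cultures between days 21 and 28. Air should maintain the population while it matures.
4. Confirm maturation with junction images and phosphatidylcholine.

These timings have not been widely replicated, so let your counts guide future runs. Lift three inserts tomorrow and leave three submerged, then harvest them with the rest to learn how much the delay gains you.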